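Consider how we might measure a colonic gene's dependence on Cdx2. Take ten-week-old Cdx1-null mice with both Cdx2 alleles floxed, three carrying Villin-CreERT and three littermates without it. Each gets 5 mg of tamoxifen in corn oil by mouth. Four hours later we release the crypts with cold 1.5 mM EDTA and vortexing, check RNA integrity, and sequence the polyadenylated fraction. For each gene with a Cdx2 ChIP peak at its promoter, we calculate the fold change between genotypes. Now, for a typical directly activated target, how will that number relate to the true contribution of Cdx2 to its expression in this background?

The fold change reports dependence on Cdx2 only once the protein has gone and the target's mRNA has settled to its new level. Several steps must therefore fit into four hours. Tamoxifen must be absorbed from the oil and converted to its active metabolites, CreERT must enter the nucleus and excise both alleles, existing Cdx2 mRNA and protein must decay, and the target transcripts already made must then turn over.

As rough estimates, drug delivery takes a few hours, and recombination accumulates over the following half day or more. Cdx2 protein persists for hours at least, and a typical mRNA also has a half-life of several hours. Consider a generous case in which all Cdx2 synthesis stops at two hours, and both the protein and the target mRNA have four-hour half-lives. At harvest, about 70% of the protein remains. A wholly dependent target, transcribed in proportion to Cdx2, still retains about 95% of its mRNA. Incomplete recombination would bring that even closer to the control.

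The Cdx1-null background removes compensation by the paralogue but does not remove this delay. Polyadenylated RNA mainly reflects the accumulated transcript pool, and a promoter ChIP peak says nothing about how quickly that pool empties. Very unstable transcripts might begin to fall, but they would be singled out by their turnover as much as by their dependence.

For a typical directly activated target, the fold change will therefore be close to 1, or a log2 value near zero, and will severely underestimate the contribution of Cdx2. Even a fully dependent gene could appear unaffected. A better design would sample at roughly 24, 48 and 72 hours, confirm loss of Cdx2 protein in the colonic crypts, and use the earliest point after that loss, ideally with intronic or nascent RNA measurements, before changes in cell identity dominate.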